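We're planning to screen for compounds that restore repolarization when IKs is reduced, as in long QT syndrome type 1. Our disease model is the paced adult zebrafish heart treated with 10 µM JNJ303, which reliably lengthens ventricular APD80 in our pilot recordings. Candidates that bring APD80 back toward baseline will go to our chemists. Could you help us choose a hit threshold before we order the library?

A longer APD80 arises whenever outward current falls or inward current rises enough to delay repolarization, so many different targets can produce your pilot result. Yours is probably not IKs. JNJ303 is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human channel, and your screen could select compounds that merely undo an unknown side effect.

Validate the model before setting a threshold. First, extract APD80 − APD25 from each pilot heart. Reduced IKs should widen this interval, whereas JNJ303 typically delays the early phase. Second, give fresh hearts 10 µM E4031 for 30 minutes to inhibit IKr, confirm that APD has settled, and add the blocker without removing E4031. Prolongation caused by IKs loss should increase.

Run 100 µM chromanol 293B alongside, because it does inhibit zebrafish channels. Expect a modest effect that roughly doubles under E4031, but verify this against time-matched controls, as the supporting evidence is slim.

Adopt whichever treatment passes both tests, and set your threshold beyond the variation seen with that treatment plus vehicle. Finally, voltage clamp the hits on both zebrafish and human channels, since activators can also differ between species.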